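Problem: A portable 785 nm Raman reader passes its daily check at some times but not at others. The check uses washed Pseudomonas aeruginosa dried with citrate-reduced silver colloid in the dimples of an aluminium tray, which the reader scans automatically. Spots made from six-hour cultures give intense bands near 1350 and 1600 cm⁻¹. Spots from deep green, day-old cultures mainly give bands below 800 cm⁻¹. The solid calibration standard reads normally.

Check culture age before servicing the reader. Cells seem to release their contents as they dry, so washed late exponential cells can yield mostly pyocyanin. Older cells may yield mainly nucleobases, however much pigment has collected in their broth, so choosing a greener flask is no remedy. Prepare density-matched spots at about 3, 6 and 24 hours, and compare them with pyocyanin and nucleobase standards and the filtered last wash. Repeat on three days, then fix the harvest time. This behaviour is not widely established and varies by strain, so confirm it on your trays.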